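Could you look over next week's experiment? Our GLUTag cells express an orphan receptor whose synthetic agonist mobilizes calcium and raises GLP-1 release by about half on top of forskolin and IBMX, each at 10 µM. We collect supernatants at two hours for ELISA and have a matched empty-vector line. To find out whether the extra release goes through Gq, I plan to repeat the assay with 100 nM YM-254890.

Change the stimulus to 300 nM phorbol 12-myristate 13-acetate (PMA). In GLUTag cells, YM-254890 itself suppresses forskolin/IBMX-evoked secretion, even at 100 nM, so an intact agonist boost could look blocked. PMA acts downstream of Gq, and its response is spared.

Run basal, PMA, and PMA-plus-agonist wells with and without inhibitor in both lines. Confirm that the inhibitor leaves PMA alone unchanged and that your agonist still works. Then calculate 100 × (PMA plus agonist / PMA alone − 1) within each pretreatment. A smaller boost with inhibitor supports Gq involvement.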